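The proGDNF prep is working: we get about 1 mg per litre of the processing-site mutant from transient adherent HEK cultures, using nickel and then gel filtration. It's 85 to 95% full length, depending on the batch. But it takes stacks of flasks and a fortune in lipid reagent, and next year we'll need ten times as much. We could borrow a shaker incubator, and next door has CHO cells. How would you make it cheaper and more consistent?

I'd move to suspension HEK293 cells and transfect with PEI. That removes both the flasks and the lipid bill while keeping the host you know works. Get an already adapted line such as 293-F, and check that the shaker supplies CO2.

Grow them in a transfection-compatible serum-free medium at 37 °C, 5 to 8% CO2 and about 120 rpm, in vented flasks no more than a third full. Transfect at 1 million cells per ml with 1 mg DNA and 3 mg linear PEI per litre. Try 30 ml cultures first, with and without 3 mM valproate added the next day, and compare days three to five by blot. Choose the harvest by full-length yield and keep viability above about 80%, since proteases from dying cells probably explain some of your batch variation.

If you'll need this one protein all year, start a stable pool in parallel using piggyBac or lentivirus. It takes about a month, and banking it removes transfection variability. I'd only use the CHO cells if they're already suspension adapted and HEK clipping persists, because glycosylation will change and you'd need to recheck activity. A new line may also cut your mutant at another site, so blot its medium for mature-sized GDNF before committing to it.

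Some suspension media strip nickel, so exchange the buffer first or use a resistant resin such as Ni Sepharose excel. Purify promptly in the cold with EDTA-free inhibitors, and compare the first batch against your current material before scaling up.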